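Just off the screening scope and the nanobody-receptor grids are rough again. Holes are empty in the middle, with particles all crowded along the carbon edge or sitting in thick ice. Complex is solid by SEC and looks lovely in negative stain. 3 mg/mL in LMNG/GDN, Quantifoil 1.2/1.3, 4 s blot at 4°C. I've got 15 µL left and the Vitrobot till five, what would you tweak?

Your ice is most likely too thin in the middle, squeezing the micelles out towards the edges. I'd shorten the blot first and try a support film if you have one. Good SEC and negative stain give you no reason to change the biochemistry today.

At 2.5 to 3 µL each, you have about five grids. Stay at 4°C and 100% humidity, use fresh blotting paper and spin the sample for five minutes first.

1. Freeze one with a 3 s blot and your usual force, freshly glow-discharged (about 15 mA for 45 to 60 s).
2. Freeze another at 2 s, or at 3 s with lower force, to bracket the thickness.
3. Try UltrAuFoil 1.2/1.3 at 3 s, since gold often helps if particles are also sticking to carbon. If you have 0.6/1 grids, smaller holes can reduce central thinning.
4. Dilute 1 µL about tenfold for graphene oxide or 2 nm continuous carbon, wait 30 s and blot for 3 s. The film holds particles across the hole, at some cost in contrast and possibly orientation. Keep the detergent just above its CMC, and don't give graphene oxide your normal glow discharge.
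5. Save the rest until you've screened one. If you can't screen before five, use it for a double application, blotting between drops, to saturate the carbon.

On the scope, follow the ice gradient. If particles stop at a consistent thickness, it's exclusion, whereas particles coating the carbon beside empty, reasonably thick ice indicate adsorption. Don't dismiss the existing grids either, as a ring of separated particles in moderate ice is often collectable by targeting off-centre.

I wouldn't risk concentrating 15 µL. For the next prep, aim for 5 to 10 mg/mL using a 100 kDa concentrator if the complex is retained, and keep SEC detergent low (around 0.00075% LMNG and 0.00025% GDN), since excess micelles concentrate too.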